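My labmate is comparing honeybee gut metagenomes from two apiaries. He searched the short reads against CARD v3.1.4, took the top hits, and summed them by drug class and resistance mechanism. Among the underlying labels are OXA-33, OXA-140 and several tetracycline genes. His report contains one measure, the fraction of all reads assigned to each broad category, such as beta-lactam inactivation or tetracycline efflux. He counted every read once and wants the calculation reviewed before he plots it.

The question for this review is whether a read could receive the wrong label in a way that changes his result. That happens when top hits are used to name alleles, count distinct genes or estimate the abundance of one allele. In CARD v3.1.4, OXA-33 and OXA-140 are truncated copies of OXA-4, so one gene can appear under several names. An allele inventory would require tracing those references to the identical full-length sequence and confirming it by assembly, without presuming that it is OXA-1.

His report uses only read fractions for broad categories. A read labelled OXA-33, OXA-140 or OXA-4 contributes exactly one count to beta-lactam inactivation, whichever name wins the tie. He does not divide by reference length, so the shorter entries do not alter his denominator either. Merging them would return the same totals.

He should go ahead with the usual calculation, dividing each category's reads by the sample's total reads, and plot the colonies by apiary. Resolving the allele is unnecessary for this comparison.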